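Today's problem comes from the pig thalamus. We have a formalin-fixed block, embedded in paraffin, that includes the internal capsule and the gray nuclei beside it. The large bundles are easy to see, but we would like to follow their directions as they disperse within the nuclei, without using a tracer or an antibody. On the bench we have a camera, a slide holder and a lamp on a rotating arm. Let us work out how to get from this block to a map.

The technique is computational scattered light imaging, and your biggest decision is when to take the pictures. Take them while the section is still full of paraffin.

Why break the habit of dewaxing? Light scatters where the refractive index changes, and wax seems to sharpen those changes around fine fibers. Dissolve it and the section turns almost as clear as the slide. The capsule will still give you directions, so you may think all is well, while the gray matter gives you noise. Adding a stain wins back only a portion.

First, cut at about five micrometers, float the sections onto glass, and dry them below the melting point of the wax. Keep them away from xylene, alcohol, dyes and solvent-based mountants. Clean the bare glass, or you will be mapping dust.

Next, bring the light in at about forty-five degrees. Choose your exposure on this very section, because it is bright enough that a setting borrowed from a stained slide may saturate. Leave that exposure alone as you photograph the whole circle, every ten to fifteen degrees.

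Repeat the circle with a diffuser. Blur and normalize those pictures, and divide each tissue picture by the one from the same angle.

Now follow one pixel around the circle. Fibers scatter light perpendicular to their length, so look for two peaks about 180 degrees apart. Add their angles, halve the sum, and take the answer modulo 180. That is your in-plane orientation. A second pair signals a crossing.

Then examine the nuclei. You want clear pairs, agreement among nearby pixels, and the same pattern in the adjacent section. Take this seriously, because the case for wax is still mainly qualitative and its explanation is unconfirmed. Remember too that aligned structures need not be axons.

Finally, dewax, stain and scan again to identify the nuclei, and make sure the capsule's directions agree between your two scans.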